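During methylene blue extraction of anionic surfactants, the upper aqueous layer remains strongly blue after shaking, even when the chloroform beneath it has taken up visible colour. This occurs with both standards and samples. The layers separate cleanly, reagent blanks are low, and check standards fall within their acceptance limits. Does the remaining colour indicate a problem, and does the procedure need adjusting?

No, the remaining blue is normal, and the procedure needs no adjustment. Methylene blue is deliberately added in large excess. Only the portion paired with anionic surfactant moves appreciably into the chloroform, while the rest stays in the water. Clean separation, low blanks and acceptable check standards all indicate that the extraction is working.

The warning sign is the opposite one. If the aqueous layer becomes pale or colourless, the surfactant has used up most of the dye and the result may be low. In that case, repeat with a smaller or diluted sample, as you would for any reading above the top standard.

Carry on with the same shaking time, number of extractions and backwash, if your method includes one. Just keep blue water droplets out of the cell, because they raise the reading. Draining the chloroform through a small plug of solvent-rinsed glass wool helps catch them before you measure at about 652 nm.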